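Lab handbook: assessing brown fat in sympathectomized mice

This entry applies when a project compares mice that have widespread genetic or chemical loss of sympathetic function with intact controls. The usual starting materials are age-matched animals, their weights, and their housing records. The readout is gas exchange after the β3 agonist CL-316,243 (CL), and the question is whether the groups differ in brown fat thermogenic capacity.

1. Rear both groups near 30 °C from birth, because at 22 °C controls recruit brown fat, creating real differences that brief warming cannot erase.
2. **Omit anesthesia.** Pentobarbital can make sympathectomized mice appear severely deficient despite normal fat. Inadequate oxygen delivery is the likely cause, though the evidence is narrow.
3. Weigh and acclimate mice singly for 90 minutes at 33 °C to minimize stress and cold-driven thermogenesis.
4. Inject saline to reveal handling effects, then wait a fixed, piloted settling period.
5. Give 1 mg/kg CL subcutaneously. Subtract settled baseline from mean energy expenditure (EE) over roughly 40–180 minutes, avoiding injection spikes.
6. Fit `induced EE ~ group * sex + body mass` and compare within sexes, since deficits may differ. Inspect activity, which also costs energy.
7. Verify deficits independently of circulation. Measure oxygen consumption in collagenase-digested brown fat at baseline, then after sequential 1.25 µM CL, 1 µM oligomycin, and 10 µM FCCP. Run groups together and repeat with chambers exchanged.
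8. Report basal and basal-normalized rates alongside depot mass, UCP1, and respiratory chain proteins, because ratios show only responsiveness. Normal tissue points to a cause elsewhere.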